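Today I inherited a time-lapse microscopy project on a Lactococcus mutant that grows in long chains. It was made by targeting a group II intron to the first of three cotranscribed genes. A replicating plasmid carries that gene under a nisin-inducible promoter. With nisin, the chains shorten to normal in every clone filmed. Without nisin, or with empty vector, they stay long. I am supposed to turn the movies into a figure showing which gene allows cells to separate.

A plasmid that shares sequence with the chromosome can recombine there even while replicating independently. If ours crossed over beyond the intron, the nisin promoter now also drives the two later genes, which the insertion may have silenced. So inducer dependence fits either explanation. The empty vector cannot make that crossover, and all my clones could have made it. I know of only indirect evidence for this mechanism and no general rate, so I must look.

My priority is RT-qPCR for both later genes in the induced cultures I film, including wild type, mutant and vector control. From the rescued cultures I will also take DNA, testing for integration with a vector primer and a chromosomal primer, and for repair with primers outside the cloned region.

Short chains with those genes still silent would mean the first gene suffices. If their transcripts return, my figure can only implicate the operon. I would then make an unmarked in-frame deletion, complement it from a distant site with minimal shared sequence, and measure expression again.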